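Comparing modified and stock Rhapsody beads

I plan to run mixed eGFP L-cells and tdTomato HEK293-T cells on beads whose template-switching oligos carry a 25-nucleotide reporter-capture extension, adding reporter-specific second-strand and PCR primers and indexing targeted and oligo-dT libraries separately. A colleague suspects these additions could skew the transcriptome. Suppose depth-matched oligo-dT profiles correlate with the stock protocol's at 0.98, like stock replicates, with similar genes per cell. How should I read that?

Read it as good evidence that the modifications leave the oligo-dT transcriptome essentially unchanged in these cells. Switching protocols makes no more difference than running the stock protocol twice, and similar genes per cell at matched depth indicates that you have not lost appreciable sensitivity.

The comparison with stock replicates is what makes 0.98 meaningful. Expression spans several orders of magnitude, so even somewhat biased libraries can correlate well. However, a broad skew large enough to matter should pull the correlation between protocols below that between replicates, and yours would show no such drop. Depth matching also rules out extra sequencing as the explanation for the similar gene counts.

Your colleague's concern would require the additions to compete substantially with ordinary capture or amplification, and the design gives them little opportunity. The extension sits on the template-switching oligos, leaving the oligo-dT capture sequences intact. The added primers are directed at reporter sequences, which make up a small part of the cDNA pool. Separate indexing lets you keep the targeted reads out of the transcriptome counts. If competition or mispriming were nevertheless substantial, you would expect fewer detected genes or poorer agreement, which are the two things you measured.

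You can go ahead with the modified beads and report that, in this L-cell and HEK293-T mixture, they match the stock protocol within replicate variation while detecting a comparable number of genes per cell.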